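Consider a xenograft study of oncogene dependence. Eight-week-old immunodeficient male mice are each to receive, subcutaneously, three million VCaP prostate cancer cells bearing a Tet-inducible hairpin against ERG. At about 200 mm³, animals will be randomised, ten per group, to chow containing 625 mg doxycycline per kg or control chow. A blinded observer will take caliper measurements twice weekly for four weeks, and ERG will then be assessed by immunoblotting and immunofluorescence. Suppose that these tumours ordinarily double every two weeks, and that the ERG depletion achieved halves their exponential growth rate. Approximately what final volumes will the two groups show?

Let's draw the curves from 200 mm³. Four weeks gives the controls two doublings. Halving the exponential rate stretches the doubling time to four weeks, so the treated tumours get one.

If our prediction failed despite convincing ERG blots and staining, where would we look? Those checks cannot see an effect of doxycycline itself, which can inhibit mitochondrial translation and matrix metalloproteinases. To pull the treated group from 400 to 300 mm³, though, it would have to remove roughly 40% of the remaining growth rate. This standard induction diet gives plasma levels of roughly one to a few micrograms per millilitre, while marked growth inhibition generally takes more. A small contribution is possible, and a control hairpin on doxycycline would measure it, but one that large is unlikely.

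An endpoint blot also misses how quickly ERG fell. If depletion takes roughly four days, we gain an extra seventh of a doubling, or about 10% in volume, which is comparable to caliper error.

We should therefore expect about 800 mm³ on control chow and about 400 mm³ on doxycycline. The treated tumours still grow, but finish at half the control volume.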